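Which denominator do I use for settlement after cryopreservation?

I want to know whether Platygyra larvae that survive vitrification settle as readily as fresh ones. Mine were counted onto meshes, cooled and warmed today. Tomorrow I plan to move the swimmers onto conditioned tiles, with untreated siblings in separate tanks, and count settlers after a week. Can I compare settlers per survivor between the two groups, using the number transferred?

Accepted answer: The number transferred may not be a number of survivors. Coral larvae can apparently fracture during vitrification and warming, leaving pieces that swim well and look like undersized larvae. You might be comparing fragments in one tank with whole animals in the other.

Find out before adding tiles, because settlement changes their shape. Select only directional swimmers with normal outlines, and take scaled photographs of around 100 at random from each treatment. Halve each body's long axis to get b and its short axis to get c, then calculate volume as (4/3)πb²c. Compare the histograms and medians. A cryoprotectant-only group, if you have one, helps identify shrinkage from the solution.

Similar volumes support your planned denominator. If the warmed swimmers are substantially smaller, report settlers per swimmer and settlers per larva loaded, together with the median volume ratio. Neither rate then tells you what fraction of the original larvae settled, since several settlers could come from one.

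Keep the small swimmers in the assay. Unfrozen larvae from split embryos can settle, but little is known about thawed fragments, and your tiles will test that.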